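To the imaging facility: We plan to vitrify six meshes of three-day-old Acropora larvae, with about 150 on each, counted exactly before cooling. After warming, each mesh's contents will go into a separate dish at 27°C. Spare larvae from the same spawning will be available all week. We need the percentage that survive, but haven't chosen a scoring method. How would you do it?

Thanks for the details. You will be comparing a tally taken before a severe physical stress with one taken after it. Such a ratio measures survival only if the things counted can't multiply in between. Where broken parts stay alive, a single survivor may be scored several times.

Coral larvae can apparently fracture during vitrification and warming, leaving pieces that swim and look like ordinary small larvae. Motion tracking alone could therefore overstate whole-larva recovery two- to threefold, however exact your starting numbers.

We suggest booking both video and stills. Keep some spare larvae untreated, and give others cryoprotectant alone to reveal shrinkage unrelated to cooling. At 24 hours after warming, we'll film the dishes and count only normally shaped bodies travelling forward, leaving out spinners and ragged pieces.

We'll then photograph about 100 unselected swimmers per group against a micrometer, each in up to 1 µl of seawater with the meniscus flattened, and estimate volumes from fitted ellipses. You'll receive swimmers as a percentage of larvae loaded, together with the treated-to-untreated median volume ratio. If sizes have dropped, call that percentage swimmer yield, an upper bound on whole-larva survival.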